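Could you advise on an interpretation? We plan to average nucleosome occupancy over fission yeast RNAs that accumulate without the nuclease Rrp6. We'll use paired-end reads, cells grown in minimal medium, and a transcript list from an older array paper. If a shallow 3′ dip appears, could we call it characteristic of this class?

Not yet, because your average assumes that the list describes one population. A distinct minority can shape a pooled result. In movement experiments, a few early trials, made while people are still learning the task, drag down the error-correction rate for a whole session.

Your equivalent would be entries that don't respond to Rrp6 loss. In budding yeast, the unconfirmed fifth of such a catalogue dominates its 3′ dip, probably through misclassification. In your species that remains a suspicion.

Retest each entry with replicated, strand-specific RNA-seq of wild-type and mutant cells in your medium. Start by requiring a sustained twofold rise, leaving poorly covered entries undecided. Then profile confirmed and unconfirmed entries separately. If the dip is concentrated in the unconfirmed ones, don't attribute it to the class.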